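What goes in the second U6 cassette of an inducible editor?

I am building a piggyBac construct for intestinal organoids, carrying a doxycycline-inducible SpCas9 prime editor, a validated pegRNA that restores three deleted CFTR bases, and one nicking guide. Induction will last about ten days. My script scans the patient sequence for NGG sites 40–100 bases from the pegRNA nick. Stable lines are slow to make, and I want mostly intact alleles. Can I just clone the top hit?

I would change the script first. Everything it returns can nick unrepaired DNA throughout induction, giving repeated chances for paired nicks and indels. You want a PE3b guide, which depends on the restored bases and so cuts mainly once they are present.

Feed the script the repaired sequence, remove the distance filter, and let the PAM be NAG or NGG. People tend to skip that last change, yet the window over an edit is so narrow that it often lacks an NGG. Unmodified SpCas9 PAM recognition extends weakly to NAG, which can be enough for this job.

Keep 20-base targets on the strand opposite the pegRNA protospacer where the insertion creates the PAM or alters the protospacer, preferably near its PAM end. Put these ahead of your current hits.

There is not much evidence behind NAG nicking guides, so run a replicated transient test before making lines, including untreated and pegRNA-only organoids. Sequence them, discard guides that exceed your indel limit or add no correction, and clone the one with the best correction-to-indel ratio. If nothing survives, leave the cassette out.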